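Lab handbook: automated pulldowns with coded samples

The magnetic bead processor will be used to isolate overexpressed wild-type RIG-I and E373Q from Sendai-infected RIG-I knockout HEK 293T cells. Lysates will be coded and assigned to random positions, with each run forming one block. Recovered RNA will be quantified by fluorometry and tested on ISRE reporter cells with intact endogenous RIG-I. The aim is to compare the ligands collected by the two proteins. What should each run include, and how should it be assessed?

1. Reserve some of every lysate before loading. You will need it to distinguish less infection from less capture.
2. Include a GFP pulldown in each block to establish background. Test all RNAs at 250 ng on 2.5×10^5 cells per well of a 24-well plate for 24 hours.
3. Judge the run by wild type against GFP. Ranking by fluorometer reading is misleading, because E373Q yields roughly three times more RNA while giving a near-background reporter signal. That pairing does not indicate an instrument fault. The protein is probably occupied by host RNA, though reduced infection and dilution are also candidates.
4. Prepare twofold, threefold and ninefold dilutions of wild-type RNA in uninfected-cell RNA, always totaling 250 ng, and cover your measured yield ratio. If that point still stimulates, dilution alone doesn't account for the mutant's inactivity. Test a blend of both pulldowns for inhibition too.
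5. Quantify viral RNA in reserved lysates and eluates by RT-qPCR, correcting eluates for protein recovery. A mutant deficit in the lysate points to suppressed infection, whereas one confined to the eluate shows reduced capture.

Accept runs in which wild type clearly stimulates, and report capture from the RT-qPCR.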